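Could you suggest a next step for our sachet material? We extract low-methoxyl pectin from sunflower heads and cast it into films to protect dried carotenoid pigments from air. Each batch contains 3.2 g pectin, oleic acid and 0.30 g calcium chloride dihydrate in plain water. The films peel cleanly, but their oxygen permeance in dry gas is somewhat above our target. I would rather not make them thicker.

Keep the calcium dose and change the salt. Use 0.38 g anhydrous calcium propionate, or otherwise 0.36 g calcium acetate monohydrate. Chloride pulls the casting pH down to about 3.5, pectin's pKa, leaving only half the carboxyl groups ionized. These weakly basic salts raise the pH and tend to lower oxygen permeance, probably because calcium can bridge more groups. Confirm a pH of about 4.4–5.0 before casting. Results differ between laboratories, so test replicate films against your chloride recipe at the pigments' storage humidity, comparing permeance multiplied by thickness.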